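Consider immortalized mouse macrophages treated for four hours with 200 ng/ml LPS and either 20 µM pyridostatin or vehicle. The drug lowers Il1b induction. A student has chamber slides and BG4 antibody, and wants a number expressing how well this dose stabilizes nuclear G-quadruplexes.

The telling detail is that LPS and ligand arrive together. Write mean nuclear intensity as B for vehicle, B + P for ligand, B + L for LPS, and B + L + P + I for both, where I is their interaction. Subtracting the stimulated groups gives P + I. Because I can roughly cancel P while cytokines remain suppressed, that difference can hide stabilization. Omitting LPS removes I. Therefore, stain unstimulated cells at the same dose and duration, and calculate ligand/vehicle = (B + P)/B. Values above one across three independent experiments support stabilization. Evidence for cancellation is narrow, so check it with all four groups.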